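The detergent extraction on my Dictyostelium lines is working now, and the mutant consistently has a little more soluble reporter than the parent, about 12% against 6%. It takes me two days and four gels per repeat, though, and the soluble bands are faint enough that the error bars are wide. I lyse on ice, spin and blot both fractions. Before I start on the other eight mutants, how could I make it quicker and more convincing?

First try a warmer extraction. On ice even weakly associated reporter can pellet, so warming may widen the gap and strengthen your soluble bands. That isn't guaranteed, so pilot the parent for ten minutes at 4, 15, 20, 25 and 37°C. Choose the temperature where the reporter just begins to dissolve, then hold it with a controlled block and pre-equilibrated buffer. If it stays insoluble at 37°C, suspect aggregation or cytoskeletal binding.

If your reporter is fluorescent, replace the blots with a plate reader. You could then measure all the lines in an afternoon, and probably more precisely, since faint bands are very sensitive to background subtraction.

Start with about five million cells per sample. Save some lysate before spinning, then read this total and the supernatant in the same buffer in a black plate. Subtract readings from untagged cells processed identically, and divide supernatant by total. Wash the cells well in phosphate buffer first, because HL5 is autofluorescent. Check once by blot that the soluble signal is full-length reporter, since cleaved GFP would count as soluble.

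If it isn't fluorescent, drop the pellet lanes and blot the supernatant against diluted total. Load five times more cell equivalents of supernatant than total, so 6% and 12% soluble give bands at 30% and 60% of the total lane, or less if warming releases more. Include a twofold dilution series to check linearity, and use fluorescent secondaries or unsaturated camera exposures. If the bands are still faint, lyse in less volume or precipitate with acetone. Dot blots are quicker still, provided untagged cells give almost no signal.

At your current percentages, a little pellet carryover could account for your whole difference, so take only the top half of the supernatant and calculate from the full volume. Keep cell number, detergent volume and extraction time constant, use fresh protease inhibitors, and harvest at a consistent density, around two to four million per ml. Compare total expression too, because higher expression alone can increase the soluble share.

Validate the new method on your existing pair first, staying on ice if warming doesn't help. Then run the other eight with duplicate extractions on three or four separate days, including the parent and your known mutant each time. Plot each day's ratio to the parent, and confirm hits with an independent clone or a rescue.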